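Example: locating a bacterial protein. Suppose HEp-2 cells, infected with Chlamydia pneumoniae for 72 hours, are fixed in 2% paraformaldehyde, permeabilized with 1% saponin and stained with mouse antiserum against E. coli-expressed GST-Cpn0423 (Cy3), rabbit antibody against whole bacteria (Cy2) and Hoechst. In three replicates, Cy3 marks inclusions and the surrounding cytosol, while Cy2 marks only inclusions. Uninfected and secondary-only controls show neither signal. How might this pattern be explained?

I have an infection-dependent antigen appearing where the whole-bacteria stain does not, so I first wonder whether Cy3 is reporting the right protein. Chlamydia makes the protease CPAF, which can give cytosolic staining, and uninfected controls wouldn't expose a cross-reaction with it. But the immunogen came from E. coli and contained no CPAF. I would need a shared epitope strong enough to account for the cytosolic signal, and nothing here suggests one. Antibodies against contaminating E. coli proteins should mostly label the bacteria themselves.

Could the antigen have escaped during processing? Cy2 stays within inclusions, which argues against gross rupture or scattered organisms. Selective leakage of a soluble protein is harder to exclude, particularly late in infection, but crosslinking before saponin treatment limits it, so I rank it lower.

My best reading is that Cpn0423 is made by bacteria within the inclusion and that some is secreted into the host cytosol, while the organisms stay inside. The images don't identify the export route. To confirm the antigen's identity, I would preabsorb the serum, expecting GST-Cpn0423 to remove the staining and GST or GST-CPAF to leave it intact.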